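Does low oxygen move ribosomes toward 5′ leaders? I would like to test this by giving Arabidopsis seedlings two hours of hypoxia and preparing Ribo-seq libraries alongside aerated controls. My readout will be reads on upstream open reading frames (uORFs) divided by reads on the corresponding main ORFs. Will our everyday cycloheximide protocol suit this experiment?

Ribo-seq reads are the pieces of mRNA that survive nuclease and then fall inside your gel slice. In Arabidopsis, ribosomes protect both long pieces and short ones of around 21–25 nt, despite cycloheximide. An everyday 27–36 nt slice keeps only the long kind.

Short footprints can be enriched just after initiation, and in at least one lab's hands they predominate in leaders. Results vary across labs, though, and overall they tend to be a small fraction. Your ratios would probably come out low, but the error might be negligible.

Take about 20–38 nt from the monosomes of two or three replicates per treatment. Distinguish the classes by plotting both read ends at stop codons. Then count in-frame reads within uORFs and main ORFs under one rule, keeping starts and stops. Work out the ratios from raw counts twice, once with everything and once restricted to 27–36 nt.

If restriction consistently changes your answer about hypoxia, keep cutting wide and show short, long and combined ratios. If it doesn't, publish the response with its read-length range.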